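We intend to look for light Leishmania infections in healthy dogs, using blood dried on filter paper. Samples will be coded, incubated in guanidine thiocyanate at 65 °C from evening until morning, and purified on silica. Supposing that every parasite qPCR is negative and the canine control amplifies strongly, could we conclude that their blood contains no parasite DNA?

Not yet, because you would be driving one step very hard and judging it by something other than the product you need. Past a certain point, harder treatment can reduce that product while the stand-in stays impressive. Lung organoids forced to differentiate by withdrawing growth signals can show excellent markers yet be hard to recover as intact cells, for reasons unknown.

Your long incubation is the hard push, and canine DNA is the stand-in. You could be reporting an extraction loss as an absence of parasites.

In dried spots with little Plasmodium falciparum, this overnight lysis can erase the parasite signal while improving the human one. The cause is unexplained, and I can only suspect it for Leishmania. Use one to two hours provisionally, and purify at once. First compare one hour with overnight on at least three low-density Leishmania spots each, in duplicate reactions, choosing by parasite Ct. Then carry such a spot through every batch, and accept negatives only when it amplifies.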